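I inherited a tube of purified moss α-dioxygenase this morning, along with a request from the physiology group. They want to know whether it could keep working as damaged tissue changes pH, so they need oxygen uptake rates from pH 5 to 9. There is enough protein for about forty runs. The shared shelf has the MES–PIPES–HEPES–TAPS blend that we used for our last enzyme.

That blend is tempting, but could I believe a low rate in it? PIPES can strongly inhibit this family, HEPES and MOPS reportedly affect a plant member, and MES and TAPS are unvalidated. Whatever inhibits would be there at every point, perhaps with varying strength. I might tell the physiologists that pH switches the enzyme off when my reagent did it. Phosphate carries the same risk.

So I'll make individual 0.2 M stocks and dilute them twofold in the assay. Per 100 mL, I need 1.64 g anhydrous sodium acetate for pH 5–6 or 2.42 g Tris base for pH 7–9, adjusted with HCl. I'll also make glycine, using 1.50 g and NaOH, to cross-check Tris at pH 9. Each gets its own line on the graph.

I don't know that the moss protein is sensitive, as so few relatives have been tested. Running the blend against Tris at pH 7 and equal ionic strength will give me a first answer. I must also warn them that a decline near pH 5 could partly reflect undissolved fatty acid.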